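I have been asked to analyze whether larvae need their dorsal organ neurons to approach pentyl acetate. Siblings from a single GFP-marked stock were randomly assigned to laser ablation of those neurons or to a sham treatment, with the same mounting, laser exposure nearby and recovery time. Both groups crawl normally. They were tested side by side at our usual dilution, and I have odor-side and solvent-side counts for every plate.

Could these groups differ in attraction before anything happens to the neurons? That worry arises with UAS-TNT silencing, because the active strain can apparently lower attraction without a driver, even after backcrossing. There I would need driverless active-TNT larvae and a dose at which they respond normally. These larvae, however, carry no TNT and were randomized from one stock, so no strain difference travels with the treatment. The sham is the right control. I will keep the dilution, calculate (odor − solvent)/(odor + solvent) per plate, and compare ablated with sham larvae.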